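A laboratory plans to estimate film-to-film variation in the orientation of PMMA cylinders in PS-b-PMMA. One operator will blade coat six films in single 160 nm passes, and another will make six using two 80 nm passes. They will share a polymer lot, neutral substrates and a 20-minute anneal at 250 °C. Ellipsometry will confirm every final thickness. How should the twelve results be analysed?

Model answer: Unequal thickness is the obvious concern with two operators, but ellipsometry covers it.

These specimens match in final dimensions while differing in how they are assembled. Where ordering outpaces mixing, assembly history can be preserved, so apparent replicates may belong to different populations.

Here the single coats should be randomly oriented and the double coats vertical. Pooling would exaggerate variability, while grouping by operator would suggest that one person has better technique.

Coat number must be treated as an experimental factor. Stacked layers apparently form domains before the boundary between them heals, selecting an orientation that persists through annealing. Have each operator make three films by each route, and estimate variation within routes, with operator as a blocking factor. Add lone 80 nm films to test whether thin-layer order predicts that of the stacks. Score orientation in cross-sections, and keep the two routes separate in the analysis even if no seam is visible.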